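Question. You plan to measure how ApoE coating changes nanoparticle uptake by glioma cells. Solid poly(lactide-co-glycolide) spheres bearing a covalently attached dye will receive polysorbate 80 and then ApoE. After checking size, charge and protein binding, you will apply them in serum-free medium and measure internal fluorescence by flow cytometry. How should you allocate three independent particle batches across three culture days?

Model answer. Dye leaching is the usual worry, but this label is covalently attached. The recipe also recalls a subtler problem, in which encouraging early checks conceal failure at a later step. Electrostatic siRNA polyplexes given polysorbate can look normal and bind extra ApoE, yet lose nearly all uptake, possibly by falling apart in medium. They should be coated directly, since replication would only repeat the failure.

That problem concerns a complex held together by attraction between polymer and RNA. These spheres are solid, with no such complex to disturb, and belong to the class for which precoating is well established. Keep the polysorbate step. Split each batch into coated and control portions, test one batch per day with both portions on the same plate, average replicate wells, and analyse the three paired differences.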